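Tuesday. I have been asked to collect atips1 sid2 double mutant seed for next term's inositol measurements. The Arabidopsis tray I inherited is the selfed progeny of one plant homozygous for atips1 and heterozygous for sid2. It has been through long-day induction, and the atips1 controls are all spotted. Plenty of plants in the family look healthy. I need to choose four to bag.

Does healthy mean homozygous? Only if sid2 is recessive for this trait in this background. In atips1, losing a single SID2 copy can stop lesions, leaving three healthy plants for each spotted one. Two thirds of my healthy candidates would then be heterozygotes, and their seed would segregate again.

I will genotype about two dozen healthy plants, expecting roughly eight homozygotes, and bag four confirmed ones. Since the dominance evidence rests on one allele combination, I will also type some spotted siblings. If it holds here, they should all be SID2/SID2.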